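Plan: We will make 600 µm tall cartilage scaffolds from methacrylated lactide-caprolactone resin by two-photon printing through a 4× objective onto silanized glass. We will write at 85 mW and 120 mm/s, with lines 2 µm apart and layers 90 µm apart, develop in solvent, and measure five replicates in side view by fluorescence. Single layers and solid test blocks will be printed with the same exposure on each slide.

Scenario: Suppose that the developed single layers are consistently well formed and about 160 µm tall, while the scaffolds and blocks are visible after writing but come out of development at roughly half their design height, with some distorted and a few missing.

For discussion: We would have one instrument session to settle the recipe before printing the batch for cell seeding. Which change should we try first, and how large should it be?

Our single layers survive development, so 85 mW at 120 mm/s can cure this resin, and the 2 µm lines are joining up. Poor adhesion might explain a few missing pieces, but hardly the half-height ones still attached. Thin struts buckling cannot be the whole story either, because solid blocks fail too. Since everything is visible after writing, we suspect a weak gel that loses material or comes apart in solvent, with the weakness appearing when layers are stacked.

A 160 µm layer on a 90 µm step seems to leave generous overlap. However, cure is strongest near the focus and fades toward the top and bottom, so much of that overlap may be barely gelled. A single layer is supported by glass, whereas a stack depends on those weak margins. If our 4× is an air objective and the software does not correct for refraction, a 90 µm move also shifts the focus roughly 135 µm in the resin, leaving very little overlap. Loss of intensity with depth remains possible, although aberration should be modest at this low aperture.

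More power would strengthen the margins, but it also drives the already cured centers toward bubbling and could close pores. Slower scanning likewise puts most of its extra dose where we need it least. Closer layers put a focal plane directly into each weak zone. Going to 80 µm would barely change things, while 45 µm places a new layer in the middle of every present joint and doubles the average exposure. Going much finer should bring diminishing returns as conversion levels off, while print time, heating and unwanted cure in the pores keep growing.

We should therefore halve the layer spacing to 45 µm first, adding layers to keep the design height and leaving power, speed and line spacing alone. We are moderately confident of the direction and less sure of the exact value, so in the same session we should bracket it with 60 and 30 µm, alongside the 90 µm reference. We can develop these while we still have the instrument, and print the batch at the widest spacing that gives five full-height scaffolds with open pores. At 45 µm, we should budget about twice the writing time.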